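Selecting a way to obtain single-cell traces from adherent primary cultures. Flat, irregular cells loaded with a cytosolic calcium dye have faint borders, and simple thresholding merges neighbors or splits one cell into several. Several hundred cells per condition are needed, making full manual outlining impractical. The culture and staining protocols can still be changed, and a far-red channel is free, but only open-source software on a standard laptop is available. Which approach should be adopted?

Add a live far-red nuclear stain, segment the nuclei automatically, and measure calcium in a small region around each one. Nuclei are bright and well separated, and a whole-cell calcium trace rarely needs the true cell border.

1. Plate as a monolayer, matching density across conditions. About 50 to 70% confluence limits overlap, but touching cells are fine. Before thinning a culture, check that it responds like a denser one, since sparse mouse cardiac fibroblasts, for example, can become myofibroblast-like and lose angiotensin II-evoked calcium entry.
2. Stain with SiR-DNA, starting at 0.5 µM for 30 to 60 minutes alongside dye loading. Omit the verapamil sometimes supplied with it, because it blocks calcium channels. Check once that stained and unstained cells respond alike.
3. Take a nuclear image before and after each recording to reveal drift, and register the movie if needed.
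4. Segment with the pretrained fluorescent nuclei model in StarDist for Fiji, which runs comfortably on a laptop.
5. Expand each nucleus by 2 to 4 µm without allowing neighboring regions to overlap, using MorphoLibJ or CellProfiler. Subtract the nucleus to leave a ring if you specifically want cytoplasmic signal.
6. Extract mean intensity per frame, subtract background, and calculate ΔF/F0 or the ratio. Exclude edge cells, overlapping cells and those failing to respond to a final ionomycin addition.

Validate against 20 to 30 hand-drawn cells, then fix the settings across conditions. Keep coverslip and preparation identities with the traces, since hundreds of cells are not hundreds of independent replicates.

If the stain is weak or alters responses, add DRAQ5 at about 5 µM after recording, without moving the dish. This avoids any effect on the physiology.

If you need full outlines, for example to follow waves or peripheral signals, add a far-red whole-cell stain and use Cellpose, correcting a few images to retrain it if necessary. It is slower without a graphics card, but you only segment one image per field. For existing recordings without a nuclear channel, try Cellpose on a time-averaged image or the bright ionomycin frames.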